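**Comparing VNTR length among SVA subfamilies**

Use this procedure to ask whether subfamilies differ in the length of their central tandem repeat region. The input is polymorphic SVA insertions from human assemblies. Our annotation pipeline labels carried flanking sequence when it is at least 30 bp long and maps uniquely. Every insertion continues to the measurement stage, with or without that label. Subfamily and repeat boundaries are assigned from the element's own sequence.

1. Run the pipeline with its usual settings. Its filters matter when the aim is to count transductions or find source elements, since they miss 3′ segments as short as 9 bp and some longer segments with several matches. Here they only control a label, and no insertion is removed for lacking it.
2. Align each element to its subfamily consensus and locate both edges of the VNTR. Transduced DNA lies outside the element, so overlooking it moves neither edge.
3. Set aside copies truncated within the VNTR, and note how many each subfamily loses. Their repeat lengths reflect incomplete insertion and would pull the distribution down.
4. Measure the distance between the two edges on the assembled sequence. Total insertion length is unsuitable because it includes the tail and any carried flank.
5. Summarise by insertion locus, so that a common allele is not counted repeatedly as independent insertions.
6. Compare the length distributions among subfamilies. Recovering more transductions would change none of these values, so leave the filters as they are.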